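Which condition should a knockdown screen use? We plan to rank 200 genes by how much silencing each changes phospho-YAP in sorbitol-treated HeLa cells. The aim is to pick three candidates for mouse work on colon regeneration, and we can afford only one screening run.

A routine stress dose could rank genes for the wrong response. Sorbitol at 0.4 M drives YAP phosphorylation up in HEK293T cells, whereas 0.1 M, close to the regenerating colon's osmotic rise, drives it down through OXSR1 in HeLa cells.

Because laboratories report conflicting directions, first pilot 0, 0.1, 0.2 and 0.4 M at your screening density and serum level. Measure phospho-S127 relative to total YAP, plus CYR61 RNA, to define the response that hits should block. Then screen at 0.1 M for 20 minutes, with OXSR1 knockdown as a control.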